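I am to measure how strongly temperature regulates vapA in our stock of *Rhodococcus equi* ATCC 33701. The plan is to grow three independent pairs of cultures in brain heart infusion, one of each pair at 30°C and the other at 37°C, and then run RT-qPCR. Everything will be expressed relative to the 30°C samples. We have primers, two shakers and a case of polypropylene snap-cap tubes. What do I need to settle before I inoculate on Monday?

The whole answer rests on the denominator, so my 30°C cultures have to grow in glass. Some disposable plastic tubes switch vapA on at that temperature, and strongly inducing polypropylene lifts its mRNA about 70-fold over glass. I should see a roughly 200-fold temperature response, but with such tubes for my reference I would get 200/70, or about threefold, against a 37°C glass culture. I might then blame our stock for being poorly regulated.

Could I just wash the snap-caps or order others? Washing doesn't reliably help, and polystyrene and polyethylene terephthalate can induce too. Our case may be harmless, but I can't tell from the label. The trigger might be the surface itself or some residue on it, and I don't need to resolve that to avoid it.

My steps will be these:

1. I'll grow three independent overnight starters in glass at 30°C and pH 7.
2. I'll dilute each to an OD600 of 0.1 in two glass tubes, with a final 3 mL of brain heart infusion per tube. If a starter reads 2.0, that means 150 µL plus 2.85 mL of broth.
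3. I'll shake one tube of each pair at 30°C and the other at 37°C, at 200 rpm for 18 hours.
4. I'll extract RNA and compare normalized vapA levels. With ideal amplification, 200-fold is between seven and eight cycles.

If we later want to use up the snap-caps, I'll first split one starter among at least three tubes of that lot and three glass tubes at 30°C, add a 37°C glass positive control, and run the same RT-qPCR after 18 hours. A lot that matches 30°C glass is reasonable to use, with a glass control in each run because a sample can't vouch for every tube.

For Monday, I'm sterilizing nine glass tubes and writing "glass" into both growth steps of the protocol.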